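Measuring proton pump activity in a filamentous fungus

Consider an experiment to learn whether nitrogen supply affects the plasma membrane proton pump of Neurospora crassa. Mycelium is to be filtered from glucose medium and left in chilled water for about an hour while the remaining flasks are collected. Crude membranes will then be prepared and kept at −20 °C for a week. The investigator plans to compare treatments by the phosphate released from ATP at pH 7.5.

Before collecting the experimental samples, establish that the enzyme survives the schedule. In crude membranes of AD1-8u- baker's yeast, an hour of starvation in ice-cold water followed by storage at −20 °C renders the corresponding pump, Pma1, undetectable at pH 7.5 within four days. In that yeast, the pump is measured by omitting starvation and using unfrozen membranes. The result cannot be assumed for Neurospora, but if its pump responds similarly, both nitrogen treatments would give background readings and any real difference would vanish. Treating all samples alike is no protection against losing the whole signal.

The most useful precaution is a pilot with a fresh, unstarved reference.

1. Divide one culture. Break half immediately after filtration, and give the other half the planned hour in chilled water.

2. Assay part of each membrane preparation that day. Assay the remainder after a week at −20 °C. These four samples separate the effect of the wait from that of storage.

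3. As a starting point, incubate 3–10 µg of protein for 60 minutes at 30 °C, adjusting the amount so that readings fall within the phosphate standards.

4. Include replicate wells with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and both. Vanadate is not specific to the pump, so estimate pump activity as the rate with oligomycin minus the rate with both. Oligomycin-resistant transporters can still contribute to this figure.

5. Compare each sample with the fresh, unstarved one, recording any signal within replicate scatter as undetectable.

If even the reference is weak, examine the preparation and try pH 6–6.5, closer to the optimum of fungal proton pumps. If activity holds throughout, retain the original schedule. If a step lowers it but leaves ample signal, that step may stay, provided it is matched across samples. Otherwise, remove the step before starting the nitrogen comparison.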